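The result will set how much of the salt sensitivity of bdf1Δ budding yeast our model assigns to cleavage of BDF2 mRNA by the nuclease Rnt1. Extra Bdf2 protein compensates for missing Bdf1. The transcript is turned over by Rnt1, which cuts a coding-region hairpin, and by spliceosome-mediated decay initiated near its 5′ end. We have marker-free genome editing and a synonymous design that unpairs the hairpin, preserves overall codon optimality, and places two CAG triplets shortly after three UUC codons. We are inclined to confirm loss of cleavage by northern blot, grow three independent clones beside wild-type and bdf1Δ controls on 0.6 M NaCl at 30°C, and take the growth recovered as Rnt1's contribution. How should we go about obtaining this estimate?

Recovered growth measures Rnt1's contribution only if the edit changes little besides cleavage. The protein sequence is preserved, but what else reads this RNA? The spliceosome does, and three UUC codons followed shortly by CAG give a pyrimidine-rich tract and then a possible 3′ splice site, with a second CAG as an alternative. That closely resembles the end of a yeast intron.

Would such a short motif matter? In most coding regions it would not, because there is no upstream donor. BDF2, however, already recruits the spliceosome near its 5′ end, and unpairing the hairpin would leave the new acceptors exposed. A usable branch point must also lie suitably upstream, which I cannot judge from this description. If one does, transcripts spared by Rnt1 could be spliced into products that are degraded or encode no functional Bdf2. Growth would recover less, and the model would underestimate Rnt1's role. The northern could still show the cleavage fragments disappearing, while all three clones would agree because they share the same design.

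Could altered translation distort things too? Preserving codon optimality removes the main concern, and a locally opened hairpin should have little effect on elongating ribosomes. What about residual cutting? Salt stimulates Rnt1 cleavage of this transcript, but disrupting the stem removes the structure the enzyme recognizes, and the planned northern should expose substantial residual activity. Stray editing mutations are adequately covered by independent clones.

My recommendation is to revise the synonymous design before building the strains, unpairing the hairpin without creating a pyrimidine tract followed by AG. New splicing is a credible risk rather than a certainty, but it is cheap to avoid. Then check under salt that full-length BDF2 mRNA accumulates without new junctions, using RT-PCR from upstream of the native donor across the edit. With that confirmed, I would run the planned growth comparison in the bdf1Δ background and use the fraction of the defect recovered as the estimate.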